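A control that shares some of a treatment's effect makes that treatment look smaller. To test whether certain neurons draw fly larvae to a pheromone, researchers silence them with a protein and give controls an inactive form. That form can itself weaken attraction, possibly through indirect toxicity, so the total deficit is understated. Removing a molecule's known function does not guarantee neutrality.

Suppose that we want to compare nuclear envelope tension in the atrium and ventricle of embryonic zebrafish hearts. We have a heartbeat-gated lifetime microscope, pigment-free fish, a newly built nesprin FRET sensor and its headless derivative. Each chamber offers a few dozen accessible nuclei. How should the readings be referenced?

The headless derivative is also a disabled molecule, and any lengthening of donor lifetime caused by disabling it would be mistaken for part of the baseline. Tension would be underestimated or appear negative. Most truncated controls show more FRET than their sensors, including zebrafish VE-cadherin, but two nuclear envelope controls in mouse embryos show less. The cause is unsettled, so the new pair needs testing.

Measure mean lifetimes for sensor, headless and donor-only constructs. A usable headless baseline reads shortest, sits at the envelope and agrees between chambers, while donor-only should read longest. Check that relaxing the heart muscle with a myosin inhibitor moves the sensor towards that baseline. Estimate the fast decay, probably autofluorescence, from each whole field, then fix its lifetime and extract the slower one for each nucleus. Compare chambers using the full-length sensor, counting each fish once.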